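A modeller would expect two simulations with matching calcium depth profiles to have matching amounts bound to the membrane. But water mingles with lipid headgroups, so bound and unbound ions can share a depth. Only counting direct contacts exposes the difference. Position, measured too coarsely, cannot establish what belongs to a structure.

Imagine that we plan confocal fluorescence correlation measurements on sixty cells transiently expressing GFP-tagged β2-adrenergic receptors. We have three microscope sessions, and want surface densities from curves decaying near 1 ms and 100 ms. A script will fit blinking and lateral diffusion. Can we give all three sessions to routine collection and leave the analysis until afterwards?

This schedule trusts location to establish identity, which lets bystanders into the count. Being in our focus is like being at the right depth in the simulation. Surface receptors correspond to bound ions, and receptors just inside the cell to their unbound neighbours. The script would overestimate density, and sixty cells would only make the wrong figure more precise.

We have no coordinates from which to count contacts, but we do have timing. The 1 ms decay can reflect membrane-bound receptor moving within the cell, even in the absence of free fluorophore. So reserve the start of session one for measuring a few cells before and after doubling the pinhole diameter, and analyse them immediately. Blinking should be almost indifferent to that change, while diffusion should take longer. If it does take longer, rewrite the script as slow 2D plus fast 3D diffusion, times a microsecond photophysics factor, before running the batch.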